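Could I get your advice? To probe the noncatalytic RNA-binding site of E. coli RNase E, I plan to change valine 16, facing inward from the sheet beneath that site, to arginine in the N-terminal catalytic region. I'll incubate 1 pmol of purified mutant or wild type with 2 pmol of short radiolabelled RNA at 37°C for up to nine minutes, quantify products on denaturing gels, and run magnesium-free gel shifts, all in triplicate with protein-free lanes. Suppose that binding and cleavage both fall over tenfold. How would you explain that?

Comparing 1 pmol of mutant with 1 pmol of wild type assumes that both contain similar amounts of folded, assembled enzyme and differ only at the RNA-binding surface. Valine 16, however, points inward. Replacing a small, buried hydrophobic residue with a much longer, charged arginine typically costs several kilocalories per mole, as a rough estimate, enough to disrupt the sheet and the domain around it. Because RNase E depends on packed subdomains and oligomer assembly for both binding and catalysis, the damage need not stay near the intended site.

This difference does not cancel through equal protein loading. If less than a tenth of the mutant were competent, apparent binding and cleavage could both fall over tenfold even if the noncatalytic site contributed nothing to either. That is quite plausible for this substitution, and soluble, purified protein can still be misfolded. Protein-free lanes only report on the RNA, while omitting magnesium separates binding from cleavage but leaves both dependent on folding. Agreement between the assays therefore does not identify the site as the cause.

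The pattern also fits general damage better than a selective defect. A short RNA should still be able to occupy an intact catalytic binding channel, so losing only a separate surface would be expected to leave appreciable binding and cleavage.

The likeliest explanation is that V16R misfolds or destabilises the catalytic region, and the result would not show that the noncatalytic site is required. Compare mutant and wild type by circular dichroism, thermal melting and size-exclusion chromatography, including after incubation at 37°C. To probe the site itself, substitute outward-facing residues that contact RNA, and confirm that those proteins fold and assemble normally before interpreting their activity.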